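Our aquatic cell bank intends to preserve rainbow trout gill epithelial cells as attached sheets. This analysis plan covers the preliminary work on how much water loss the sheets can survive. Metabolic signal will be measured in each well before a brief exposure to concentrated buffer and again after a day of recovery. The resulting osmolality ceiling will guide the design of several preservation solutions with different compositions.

The ceiling will require support from parallel sucrose and NaCl series, matched by osmometry. Sugar alone cannot be assumed to measure shrinkage, since in endothelial layers it can do more harm than nominally equal salt. That evidence is mixed and may not transfer to fish cells, so we will check it directly.

After-to-before signal ratios, normalized to identically rinsed isotonic sheets, will be plotted by solute. Any separation will prompt osmolality and detachment checks. We will set the ceiling below the earlier decline and confirm it in each complete preservation procedure.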